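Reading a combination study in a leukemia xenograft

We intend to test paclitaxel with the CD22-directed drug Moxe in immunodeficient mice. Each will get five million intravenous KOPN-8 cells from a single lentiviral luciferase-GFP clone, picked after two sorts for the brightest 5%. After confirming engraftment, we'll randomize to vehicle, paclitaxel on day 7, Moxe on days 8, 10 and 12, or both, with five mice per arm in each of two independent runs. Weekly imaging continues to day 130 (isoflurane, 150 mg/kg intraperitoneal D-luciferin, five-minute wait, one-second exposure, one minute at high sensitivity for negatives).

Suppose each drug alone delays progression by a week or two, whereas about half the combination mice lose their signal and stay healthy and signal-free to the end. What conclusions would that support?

Loss of light could reflect either loss of leukemia or failure to detect it. Bone attenuates marrow signal, five minutes may precede peak emission after intraperitoneal luciferin, and lentiviral reporters can be silenced. To mimic lasting remission, however, these effects would have to conceal growing disease for about four months after treatment. A bright clone and a sixtyfold longer exposure for negatives make that unlikely, and even a tenfold loss of sensitivity would be overcome in just over three doublings. Reporter-negative leukemia would still cause weight loss, paralysis or death, so continued health at day 130 independently supports the imaging.

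A single clone may also differ from the parental line in drug sensitivity. That limits generalization, but cannot explain the advantage over the single drugs, since every arm receives the same cells.

The result would support the conclusion that paclitaxel plus Moxe produces durable remission, plausibly cure, in about half the mice in this KOPN-8 model, whereas either drug alone at the same dose only briefly delays progression. It is consistent with synergy, although it does not establish a formal drug interaction, eradication of every leukemic cell, or equal efficacy in other leukemias.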